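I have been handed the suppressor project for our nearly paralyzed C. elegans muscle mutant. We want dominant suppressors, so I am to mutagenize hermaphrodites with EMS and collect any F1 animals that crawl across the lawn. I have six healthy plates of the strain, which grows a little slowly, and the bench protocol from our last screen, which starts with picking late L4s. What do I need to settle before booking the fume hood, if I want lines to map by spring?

An ethylated guanine can be copied correctly several times before it mispairs. If I expose L4s or adults, some mutations will therefore arise only within F1 embryos, giving me crawlers whose germlines may lack the suppressor. I will expose synchronized L2s, whose germ cells have many divisions ahead. Since my strain is slow, I will time its first molt on a pilot plate.

I might fear jackpots from so few germ cells, but the same delay keeps most to a handful. The L4 penalty is less certain than the adult one, and I will confirm each crawler through its progeny.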